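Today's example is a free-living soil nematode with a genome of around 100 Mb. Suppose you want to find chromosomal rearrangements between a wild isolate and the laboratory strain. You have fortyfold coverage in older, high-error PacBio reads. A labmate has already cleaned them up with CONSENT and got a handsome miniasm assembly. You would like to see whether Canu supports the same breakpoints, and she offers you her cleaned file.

Thank her, and ask for the raw reads. We tend to imagine that a corrected read is simply a better read, whichever program receives it. But a corrector and an assembler work as a pair. Bypass Canu's correction with her file, and your aligned blocks, as measured by NGA50, may be less than a tenth as long. A third of the worm might vanish from the assembly. You would then doubt real breakpoints merely because no contig crossed them.

So let Canu correct, trim and assemble for itself. While it runs, put the raw reads through miniasm and polish those contigs, because even miniasm can give a more broken assembly after correction. Now set both results beside hers. Is the total near 100 Mb? Is most of it in contigs longer than 50 kb? How do contiguity and base accuracy compare?

Could you settle this faster with simulated yeast? No, because a small, tidy problem can mask the damage and flip the order of the assemblers. Our knowledge here rests on little real data and does not extend to HiFi or Nanopore, so make the comparison on the worm.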